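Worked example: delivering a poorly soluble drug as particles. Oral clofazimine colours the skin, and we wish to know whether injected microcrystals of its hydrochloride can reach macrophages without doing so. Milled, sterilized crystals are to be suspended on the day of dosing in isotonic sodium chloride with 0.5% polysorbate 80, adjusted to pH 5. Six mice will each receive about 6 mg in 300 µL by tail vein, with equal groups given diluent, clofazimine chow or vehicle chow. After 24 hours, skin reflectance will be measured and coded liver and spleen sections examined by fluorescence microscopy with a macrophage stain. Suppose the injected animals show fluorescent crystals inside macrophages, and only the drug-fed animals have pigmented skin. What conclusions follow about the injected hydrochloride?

Following the drug from the vial, I would first ask whether it remains particulate. Mild acidity and abundant chloride limit dissolution of the salt, and 300 µL of diluent holds only 1.5 mg of polysorbate, far too little to solubilize much of 6 mg. In blood, some could become free base and later recrystallize in lysosomes. However, building deposits from dissolved clofazimine typically takes weeks of dosing, whereas particles are cleared in minutes to hours. Crystals at 24 hours are therefore most likely the injected ones.

Some material may lodge in the lungs or tail, so your sections cannot give the fraction delivered. That does not undo the observed uptake. Whatever dissolves can reach fat and skin, but reflectance tests that outcome directly, and the pigmented chow group shows that the measurement works. Slow release could still colour the skin later.

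You can conclude that the injected formulation reaches liver and spleen macrophages as crystals without detectable skin pigmentation at 24 hours, at roughly 250–300 mg/kg. This supports the delivery idea. Lasting freedom from pigmentation and therapeutic activity would need longer follow-up, and confirming the intracellular salt form would need something like Raman microscopy.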